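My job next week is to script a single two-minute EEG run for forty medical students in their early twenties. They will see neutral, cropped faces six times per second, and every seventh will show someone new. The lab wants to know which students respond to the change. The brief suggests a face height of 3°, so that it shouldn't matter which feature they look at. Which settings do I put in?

I shouldn't shrink the faces to get around fixation. At 3°, the identity response weakens, and in two minutes most young adults reach significance at only some fixation positions. Ordinary students could look impaired, while their 6 Hz base response would almost always pass and falsely reassure me.

The useful range is about 6.7–12°, with detection leveling off near its lower end. Fixating just below the nasion then catches most people's responses, though it isn't proven to be the best spot. I'll enter 6.7° and put the cross there.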